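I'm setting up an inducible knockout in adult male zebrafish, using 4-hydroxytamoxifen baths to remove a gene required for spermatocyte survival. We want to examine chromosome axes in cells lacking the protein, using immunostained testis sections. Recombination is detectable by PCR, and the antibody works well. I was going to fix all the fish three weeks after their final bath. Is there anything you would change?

A section shows only the cells that survived until fixation. Your spermatocytes could lose the protein within days, without dividing, and die unreplaced, leaving mostly unrecombined cells by week three.

Run a short series first. Zebrafish meiosis is fast and your window is unknown, so fix a few fish daily for a week, starting at the last bath. Count spermatocytes in comparable whole sections from mutants and treated controls, and score the protein-negative share. Image axes at the earliest point when most cells are negative but numbers have barely dropped.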